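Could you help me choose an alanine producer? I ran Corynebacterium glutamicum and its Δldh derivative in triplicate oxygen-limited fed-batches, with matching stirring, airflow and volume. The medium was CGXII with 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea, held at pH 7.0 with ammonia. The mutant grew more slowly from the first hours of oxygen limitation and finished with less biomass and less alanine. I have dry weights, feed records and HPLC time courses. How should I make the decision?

You can decide from the runs you have, using the ordinary process measures.

Poor Δldh growth can mislead when urea has been left out of CGXII under oxygen limitation and ammonia control. Putting it back may then restore growth and change the ranking. Your vessels already contained the standard 5 g/L, and the lag began early, so that omission cannot explain it.

1. For each vessel, take the alanine titre at a common harvest time.
2. Calculate yield as grams of alanine formed per gram of glucose consumed, allowing for feed additions and withdrawn samples.
3. Calculate volumetric productivity as titre divided by elapsed time.
4. Compare the strain means against the spread among replicates.

If the parent's lead exceeds that spread and its yield is acceptable, take the parent forward. A higher yield in the mutant would be worth weighing if glucose dominates your costs. Report the slower growth as a phenotype of the deletion under these conditions, with reduced NAD+ regeneration as a reasonable working explanation.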